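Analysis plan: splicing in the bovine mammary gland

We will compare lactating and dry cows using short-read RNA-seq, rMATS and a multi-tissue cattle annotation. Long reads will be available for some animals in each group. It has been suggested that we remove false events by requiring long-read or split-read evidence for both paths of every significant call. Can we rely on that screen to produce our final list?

Without screening, unexpressed isoforms in an annotation give rMATS extra candidates and can add both real events and absent structures to the significant list, even at strict P thresholds. The effect in mammary tissue could be small or substantial. Requiring evidence for both paths is a reasonable response, but it may retain some false events or reject real ones, so we will treat it as provisional.

We will first run identical alignments with the full annotation and with isoforms expressed in either group, matching events by coordinates. For about 20 significant calls unique to the full run, we will inspect every defining junction, including both inclusion junctions of cassette exons. If extra calls are rare or well supported, the full run will stand.

If many lack support, we will try the screen on the whole list, pooling lactating and dry samples so that paths used in only one state survive. In that case, our primary list will come from EventPointer BAM, which is stable and makes fewer false calls under surplus annotation, and we will confirm the events central to our conclusions by RT-PCR.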